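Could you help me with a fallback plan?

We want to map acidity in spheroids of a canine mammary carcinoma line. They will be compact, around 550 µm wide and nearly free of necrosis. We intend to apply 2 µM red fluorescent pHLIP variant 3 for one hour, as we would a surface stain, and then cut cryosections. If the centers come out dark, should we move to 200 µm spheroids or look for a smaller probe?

Both of your fallbacks treat a dark center as a problem of distance, but you are also allowing very little time for a signal that may be cumulative. When a probe arrives slowly and stays wherever conditions suit it, early images mostly show access. Later ones can show where it is kept.

For your peptide, the favorable place is the acidic interior. An hour might leave that region faint and lead you to abandon a usable probe. Shrinking the spheroids could remove the very acidity you want to map.

I would lengthen the incubation first. After about 24 hours at 2 µM, large colorectal spheroids have a core much brighter than their moderate, nonspecific rim, with a dip at roughly 50-100 µm. Retention of inserted peptide probably outweighs the limited penetration. Whether your canine line does likewise needs checking.

Keep your present size, incubate for 24 hours, and give parallel spheroids K-pHLIP, which cannot insert in response to acid. Compare depth profiles from 5 µm equatorial sections. An acidic core should light up with the active peptide alone. If it stays dim, vary time and diameter separately to distinguish poor delivery from weak acidification.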